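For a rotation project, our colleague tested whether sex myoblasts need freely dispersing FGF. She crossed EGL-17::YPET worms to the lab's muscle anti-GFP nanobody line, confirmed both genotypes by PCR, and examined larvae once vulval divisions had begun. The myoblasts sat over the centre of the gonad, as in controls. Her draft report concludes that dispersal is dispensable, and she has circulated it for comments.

The usual approach trusts a nanobody because it matches the tag, but this trap can work for Wnt while capturing no visible EGL-17. Her normal larvae may therefore have had a normal supply. She should repeat the experiment with the receptor isoform EGL-15(5A) expressed in body wall muscle. The report needs images showing transgene-dependent ligand accumulation on muscle, plus measurements showing less ligand in correctly positioned myoblasts than in controls of the same stage. She should anticipate only about half being displaced, mostly posteriorly, because depletion is incomplete.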